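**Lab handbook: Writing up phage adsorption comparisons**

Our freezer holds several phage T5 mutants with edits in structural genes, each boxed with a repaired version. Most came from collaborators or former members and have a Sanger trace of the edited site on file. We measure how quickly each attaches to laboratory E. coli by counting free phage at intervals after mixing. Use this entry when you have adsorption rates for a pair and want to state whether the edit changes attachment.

1. **Submit the lysates you used for whole-genome sequencing.** This is the essential step, because two phages with perfect traces at the edit can still have a dozen or more protein-altering differences, whoever supplied them. More assays would only reproduce their influence. Include the parent if we have it. Skip the submission only if these working stocks have already been compared across their genomes.

2. **Avoid regrowing or repurifying them.** Growth adds mutations and plaque picking fixes them, so the sequence could stop describing your material.

3. **Use one reference for all alignments.** This makes positions comparable. Inspect the edit's limits, base changes, indels, large deletions and DNA of outside origin. Write down unresolved repeats, since differences could hide there.

4. **Tabulate coding effects and frequencies.** Divide the reads showing each variant by the total at its site. Middling values warn that the tube may hold a mixture.

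5. **Set the two tables side by side.** Apart from the repaired stretch, the repaired phage should have inherited essentially all the mutant's near-fixed variants. If each has many of its own, doubt the recorded ancestry. Concentrate on unshared variants, because shared ones cannot by themselves explain different rates.

6. **Credit the edit when it is the only difference.** Check whether it also touches overlapping or nearby genes. A parent shown by sequencing to match is an acceptable substitute control.

7. **Resolve any mismatch experimentally.** Remake both phages from one clone and sequence them, as new constructs also pick up changes. Alternatively, test whether independent mutants share the altered rate while several unedited strains lack it. A suspect variant found in a normally adsorbing strain is unlikely to be the sole cause.

8. **Qualify interim reports.** Give the rate difference and say that only the edited site was confirmed, with other mutations not ruled out. Many extra mutations have no visible effect, and there is little evidence on how common mismatches are, so judge each pair by its own sequences.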